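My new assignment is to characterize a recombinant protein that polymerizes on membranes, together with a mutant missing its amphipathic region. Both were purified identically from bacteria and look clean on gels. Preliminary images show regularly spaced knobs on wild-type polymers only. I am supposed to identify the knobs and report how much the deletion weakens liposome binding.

It is tempting to call the knobs the deleted region. But that region binds lipid, and it has already been inside a bacterium. Its cargo might survive detergent lysis, high salt and successive columns, then appear at the polymer's own repeat. The deletion would remove site and cargo together. Above all, I need to measure lipid in each preparation.

1. I will image both proteins with no lipid added, watching for fusion or patches about 4–5 nm thick. After allowing for tip broadening, I will compare knob volume with the region's expected 1.2 nm³ per kDa.
2. I will extract every batch and a buffer blank with chloroform and methanol. Mass spectrometry should cover phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and our detergent, which could also cluster.
3. I will measure phosphorus in the washed organic phase to exclude nucleotide. Standards will set the detection limit, and a lipid spike will give fractional recovery. Working in moles, phospholipid per complex is approximately r = (sample phosphorus − blank phosphorus)/(recovery × complex). Cardiolipin counts twice in this estimate.
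4. If lipid turns up, I will wash immobilized protein with CHAPS before tag cleavage, remove the detergent, and check r and complex integrity again. This cleanup needs validating for our protein.
5. I will repeat the imaging. Knobs that leave intact polymers and come back with added lipid would strongly indicate cargo. Fixed, domain-sized knobs with sensitive negative assays would point to protein.
6. I will compare binding once r is low and similar for both constructs, ideally below the number of binding sites. I will also measure affinity before and after stripping.

Occupied sites might weaken apparent wild-type binding and make the mutant's defect look too small. That is untested, which is why I want the last comparison. If the knobs fuse before I have chemical results, I will record them as putative co-purified lipid clusters.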